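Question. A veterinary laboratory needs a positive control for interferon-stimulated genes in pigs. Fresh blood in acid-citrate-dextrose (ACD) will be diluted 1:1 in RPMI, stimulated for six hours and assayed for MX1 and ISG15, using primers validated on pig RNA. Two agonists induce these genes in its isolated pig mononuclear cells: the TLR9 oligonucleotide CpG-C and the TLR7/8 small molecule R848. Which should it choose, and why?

Model answer. Primer mismatch is the usual worry in another species, but these primers are validated. More important, both candidates were qualified on purified cells and will be used in a complete body fluid. Activity need not survive that move, and chemically different reagents may fare differently. Here, an ineffective control could make a sound assay look broken.

In human ACD blood at six hours, the oligonucleotides CpG-C and ORN-8L can induce mainly IL-1/NF-κB genes with no evident interferon signature, whereas the small molecules R837 and R848 induce one. The cause is unproven and laboratories disagree, so for pigs this is only a suspicion.

R848 is the better first choice, though it will also cause inflammation. Confirm it by titrating both agonists in blood and mononuclear cells from the same pigs, with porcine IFN-α to test responsiveness. Adopt CpG-C only if it raises the interferon genes in blood itself.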